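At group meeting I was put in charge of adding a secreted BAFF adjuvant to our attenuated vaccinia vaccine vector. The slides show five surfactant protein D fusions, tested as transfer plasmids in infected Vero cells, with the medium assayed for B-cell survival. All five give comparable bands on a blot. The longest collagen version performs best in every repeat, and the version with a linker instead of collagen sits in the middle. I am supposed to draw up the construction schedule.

Data like these arise when the infecting virus transcribes plasmids delivered to the cytoplasm. In the finished vector, the gene will be expressed from genomes within viral factories. That difference might explain why collagen-containing fusions can look healthy in a screen and then be scarce as recombinant products, though the cause is unproven. My comparable bands and consistent repeats therefore cannot promise comparable yields later.

The schedule needs two simultaneous builds: the longest collagen version and the collagen-free linker version, with its N-terminal peptide and coiled coil intact. Waiting for the first to disappoint would cost a whole construction cycle.

With sequences and titres confirmed, I will give Vero cultures equal infectious doses and collect the medium at one time point. I will find how far each sample can be diluted to reach the same submaximal survival signal, including saved screening medium for comparison. A reducing BAFF blot will help separate low yield from poor function.

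Reversal is untested for BAFF, so either design could win. I will keep the normally replicating virus whose medium is consistently more active.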